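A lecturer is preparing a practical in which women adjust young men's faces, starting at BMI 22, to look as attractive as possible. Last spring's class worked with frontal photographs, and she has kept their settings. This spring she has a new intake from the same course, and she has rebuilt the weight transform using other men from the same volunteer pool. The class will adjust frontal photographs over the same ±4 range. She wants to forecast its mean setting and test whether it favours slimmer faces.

**1. Most people would start with last spring's mean as the forecast. Is that reasonable?**

Yes. She should use that mean as it stands, allowing for sampling error in both classes. A similar group of raters, or a transform built from comparable men, generally moves the optimum only slightly.

**2. When would an earlier mean be misleading, and does that apply here?**

It can mislead when the stimulus format changes. On limited evidence, men's faces shown as 3D models in front and half-profile views are set around one and a half BMI units heavier than frontal photographs, which can remove the preference for slimming. Both of her classes use frontal photographs, however. She has no format offset to add and needs no extra condition to estimate one.

**3. How should she analyse the new settings?**

She should average each woman's trials, run a one-sample t test of those averages against 22, and report the mean with its confidence interval. A mean reliably below 22 shows that the class prefers these men slimmer in frontal photographs.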